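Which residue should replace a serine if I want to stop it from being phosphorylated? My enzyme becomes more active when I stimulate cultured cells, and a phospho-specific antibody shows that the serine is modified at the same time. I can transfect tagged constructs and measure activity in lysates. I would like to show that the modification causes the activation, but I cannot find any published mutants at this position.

Make two mutants, alanine and glutamine, and use whichever behaves like wild type at rest. Alanine alone is a gamble, because if it cripples catalysis, the response vanishes whether or not phosphorylation matters.

Structural resemblance will not tell you which is safe. For phospholipase D1, S505A is reportedly inactive even without stimulation, while the bulkier S505Q retains basal activity and is therefore the one to use. This is limited evidence, and alanine remains fine wherever it preserves function.

To choose, assay unstimulated cells at equal expression and calculate (mutant − vector)/(wild type − vector). The empty-vector term stops endogenous enzyme from disguising a dead construct. Accept a result near one, judged against your replicates, and reject one near zero. Settle this before you see stimulated results.

Then compare your choice with wild type, with and without stimulus, showing both absolute and relative activity. A missing response supports causation if the kinase still activates and your phospho-signal falls. This selection rule does not apply if resting activity itself requires the phosphate, since both replacements should then lower it.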